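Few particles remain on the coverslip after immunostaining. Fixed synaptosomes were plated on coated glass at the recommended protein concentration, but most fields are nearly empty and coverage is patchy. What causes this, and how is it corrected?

Most likely, the synaptosomes never attached firmly. They are negatively charged and need time to bind positively charged glass, so even the correct concentration can leave empty fields. Allow an hour. If coverage stays sparse, spin them onto the coverslips in a multiwell plate at about 1,500 g for 30 minutes at 4°C, then postfix with 2 to 4% formaldehyde for ten minutes, though this can join neighbors. Plate in buffer without BSA, serum or detergent, which interfere with binding.

The next possibility is loss during washing. Pipette slowly against the well wall, avoid vacuum aspiration and keep the glass wet. Limit permeabilization to about five minutes in 0.1% Triton X-100.

Poor coating also produces patchiness. Cover acid washed glass with fresh 0.1 mg/mL polylysine for an hour, then rinse thoroughly with water. Polyethyleneimine is a good alternative if adhesion remains weak.

To distinguish these causes, inspect a coverslip by phase contrast after plating, after the first wash and after staining. Sparse coverage from the start indicates poor delivery, while a later drop indicates detachment. Plentiful particles without fluorescence point to the staining.

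A few large clumps mean the suspension aggregated. Dilution and gentle trituration may help, but formaldehyde itself clumps suspended synaptosomes. If you used it, switch to the crosslinker EGS (2 to 2.5 mM in PBS for ten minutes), then quench with 50 mM glycine for 30 minutes at 4°C.

If retention is still poor, attach fresh synaptosomes and fix them in place. Include a threefold and tenfold higher loading on the next run, since protein measured before fixation ignores losses in subsequent spins.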